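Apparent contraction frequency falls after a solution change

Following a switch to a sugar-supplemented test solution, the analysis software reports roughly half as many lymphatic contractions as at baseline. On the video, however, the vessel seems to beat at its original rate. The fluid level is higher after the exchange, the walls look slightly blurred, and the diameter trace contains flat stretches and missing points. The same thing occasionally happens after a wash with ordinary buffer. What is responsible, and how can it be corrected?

The software is most likely missing beats because the higher fluid level shifts the focus and edge tracking fails. The same fault after ordinary washes points away from a sugar effect.

1. Confirm this by counting a minute of video by eye and checking that the missed beats coincide with the flat stretches.
2. Hold the level constant with a fixed suction outlet or equal-volume exchanges, then refocus. If blur persists, check for vessel movement or incomplete mixing.
3. Reset the tracking window and edge threshold, and have lost frames marked as missing.

Existing recordings can be rescued by manual counting or a kymograph across the vessel, but discard diameters and amplitudes from the blurred sections.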